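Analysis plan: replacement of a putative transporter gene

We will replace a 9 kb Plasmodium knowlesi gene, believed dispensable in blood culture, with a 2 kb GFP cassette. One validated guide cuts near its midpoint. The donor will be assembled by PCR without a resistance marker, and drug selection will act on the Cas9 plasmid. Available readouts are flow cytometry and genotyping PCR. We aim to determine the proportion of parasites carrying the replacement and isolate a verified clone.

Each homology arm will lie about 4.5 kb from the cut, a distance at which arm length strongly affects the outcome. We will therefore use 900 bp arms with the single guide, giving a 3.8 kb donor. Roughly half the survivors should be edited, whereas 400 bp arms could leave a small minority. Budgeting for two guides or hundreds of clones would overlook that cut parasites generally die unless they use the donor.

The primary outcome, p, will be the GFP-positive fraction of DNA-stained parasites at 1% parasitaemia, expected after two to three weeks. Earlier fluorescence will be excluded because unintegrated donor contributes to it. Neither junction bands nor recovery time will be used to estimate p.

We will screen ten clones or ln(0.05)/ln(1 − p), rounded up, whichever is greater. Acceptance requires both junctions and absence of the deleted sequence.

The expected yield has limited support across loci, so measured p will govern screening. If it declines with passage, suggesting a growth cost, we will clone promptly.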